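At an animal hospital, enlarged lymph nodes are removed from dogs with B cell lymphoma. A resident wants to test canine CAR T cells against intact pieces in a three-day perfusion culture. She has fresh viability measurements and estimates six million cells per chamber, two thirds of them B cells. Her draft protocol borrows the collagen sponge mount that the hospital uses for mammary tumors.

The telling detail is that these pieces are lymphoid, full of cells with little anchorage.

**1. What should she change, and why?**

She should omit the sponges, which allow lymphocyte washout and lower viability, losses that can obscure killing. She should cast four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, then perfuse the solidified gel in 10 mL of medium, using alternating 3 mL strokes at 1 mL/min.

**2. Must she remove the gel before adding T cells?**

No. Despite agarose's fine pores, CAR T cells reach embedded human nodes in small numbers and reduce live B cells. For a 1:1 ratio, she adds four million labeled cells to the medium at 24 hours and harvests two days afterward.

**3. How will she know it works in dogs?**

Evidence is sparse and comes from human tissue, so she needs a pilot. She should check the share of cells retained, compare viability with fresh node, verify entry in sections, and judge killing against untransduced T cells.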